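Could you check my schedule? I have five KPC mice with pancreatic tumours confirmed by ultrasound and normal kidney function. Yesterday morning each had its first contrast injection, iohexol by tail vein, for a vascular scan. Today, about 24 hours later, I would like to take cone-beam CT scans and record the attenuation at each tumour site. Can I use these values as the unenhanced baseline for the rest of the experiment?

Yes, you can scan today. Yesterday's injection would matter if it had been Fenestra LC, a liver agent that slowly accumulates in spontaneous KPC tumours, makes them patchily bright at 24 hours and can persist for at least six days. Your mice received intravenous iohexol, which clears rapidly without enhancing these tumours, so no extra waiting is needed.

Use ultrasound to place each measurement region, since the mass will blend into its neighbours. Record the values as your baseline, and keep the same scanner settings for later sessions.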